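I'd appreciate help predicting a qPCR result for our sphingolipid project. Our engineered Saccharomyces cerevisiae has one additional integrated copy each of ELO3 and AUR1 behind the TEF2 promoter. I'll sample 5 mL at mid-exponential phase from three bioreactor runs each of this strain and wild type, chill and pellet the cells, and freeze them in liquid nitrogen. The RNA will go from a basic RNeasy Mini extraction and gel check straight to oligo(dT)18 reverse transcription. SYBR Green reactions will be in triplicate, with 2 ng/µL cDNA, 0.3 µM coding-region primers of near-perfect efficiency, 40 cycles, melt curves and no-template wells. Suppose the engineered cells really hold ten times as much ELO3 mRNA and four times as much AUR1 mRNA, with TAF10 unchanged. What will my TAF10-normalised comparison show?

The main question is whether genomic DNA contributes appreciably. There is no DNase step, coding-region primers will amplify these genes from DNA, and neither melt curves nor no-template wells would reveal it.

Its effect can be sized. If DNA contributes a signal g relative to the wild-type target cDNA, the engineered strain, with two gene copies, contributes 2g. Assuming a haploid strain and similar carryover, the TAF10 contribution cancels, leaving (10 + 2g)/(1 + g) for ELO3 and (4 + 2g)/(1 + g) for AUR1. At g = 0.1, these are about 9.3 and 3.8. Reducing them to 6 and 3 would require as much signal from DNA as from cDNA.

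That is unlikely here. Growing yeast carry only one or two copies of each locus against several to tens of transcripts from these actively expressed genes, and the column removes most DNA. Even allowing for incomplete reverse transcription, a rough expectation is a few percent to around ten percent of the signal. A no-reverse-transcriptase well would confirm this.

The comparison should show about tenfold more ELO3 and fourfold more AUR1, perhaps slightly less, corresponding to ΔΔCq values near −3.3 and −2.0.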